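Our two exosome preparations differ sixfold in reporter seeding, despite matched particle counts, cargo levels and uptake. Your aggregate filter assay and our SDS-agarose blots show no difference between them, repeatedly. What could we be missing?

The likeliest thing you're missing is the number of active seeds. Filter assays retain mainly large aggregates, and SDS-agarose blots show only what survives detergent and resolve small oligomers poorly. The same mass split into more, smaller pieces provides more growing ends, and a potent minority or an SDS-sensitive species could escape both assays.

To see small oligomers, cross-link before adding detergent. Treat intact, cargo-matched exosomes in PBS with fresh glutaraldehyde for 15 minutes at 37°C, quench with Tris, then run SDS-PAGE and blot. Start at 0.005% and titrate so that soluble cargo in lysate stays monomeric. Include untreated aliquots and exosomes carrying only soluble cargo, which can smear even when the lysate doesn't. A different oligomer ladder would be a lead, but wouldn't prove the cause.

The next candidate is delivery to the cytosol. Uptake measurements mostly count vesicles in endosomes, and only a small fraction of cargo escapes, so a difference in fusion proteins or lipids could easily matter sixfold. After that, I'd consider different aggregate conformations, followed by activity that resides outside the vesicles or in a rare subpopulation.

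To separate these, compare intact vesicles with disrupted vesicles delivered by lipofection, with and without thorough sonication. Match the cargo, use five or six threefold dilutions so that you can compare the linear parts of the curves, and include cargo-free vesicles and lipofection reagent alone.

If lipofection removes the gap, pursue delivery. A galectin-3 puncta reporter will show endosomal damage, and putting VSV-G on both preparations tests whether fusion is limiting. If the gap closes only after sonication, seed size is the likely explanation. Lyse in mild detergent, run a sucrose gradient and measure seeding per unit cargo in each fraction. If the gap survives both, compare limited proteinase K digests for evidence of different conformations, and see whether the difference persists in lysates from the seeded cells.

If those are uninformative, float both preparations on iodixanol and check whether activity follows the vesicle markers. Immunodepleting intact preparations with an antibody against the cargo will help reveal exposed or free seeds.

I'd also add a one-to-one mixture to the first seeding experiment, since activity well below the sum of its parts points to an inhibitor or toxicity in the weak preparation. Use independent batches with identical storage histories, because freezing and thawing can change both vesicle integrity and seed size.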